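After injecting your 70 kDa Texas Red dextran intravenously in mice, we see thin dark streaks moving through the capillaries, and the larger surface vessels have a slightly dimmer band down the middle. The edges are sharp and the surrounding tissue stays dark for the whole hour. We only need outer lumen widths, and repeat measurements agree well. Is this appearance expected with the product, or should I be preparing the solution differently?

Yes, that appearance is expected, and you don't need to change your preparation. The dextran labels plasma, so the moving streaks are unlabelled red blood cells. In larger vessels, red cells concentrate towards the centre and absorb and scatter light, giving the dimmer band. Sharp edges and dark tissue show that the dye is staying in the circulation.

For widths, measure between the outer edges of the fluorescence, for example at half maximum on each side. Just check that your software uses the outermost crossings, so it never mistakes the central dip for an edge. With repeats agreeing well, you can carry on as you are.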